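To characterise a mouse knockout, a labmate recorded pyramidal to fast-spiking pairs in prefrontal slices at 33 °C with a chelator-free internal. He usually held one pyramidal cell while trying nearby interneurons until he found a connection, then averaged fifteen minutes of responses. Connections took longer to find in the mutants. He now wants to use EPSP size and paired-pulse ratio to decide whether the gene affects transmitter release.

His genotypes differ in presynaptic dialysis time, which could imitate a release phenotype. In rat somatosensory layer 5A at room temperature, pyramidal dialysis appears to enhance release even without chelator. Responses nearly double within half an hour, and failures and paired-pulse ratio decrease. The matching layer 2/3 synapse is stable, so he cannot assume either behaviour in warm mouse prefrontal slices.

He should log each break-in and follow untreated pairs of both genotypes for about 50 minutes, delivering paired spikes every 7–10 seconds. Five-sweep averages, normalised to the final ten minutes, will expose any drift.

If responses drift, he should locate the cause by changing one cell at a time. That means holding an interneuron for at least 45 minutes before patching another connected pyramidal cell, and separately doing the converse. The substitution that restarts the drift implicates that cell. Even in rats, this evidence is modest.

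He should then compare genotypes at matched times from the responsible cell's break-in, checking that any difference holds both early and at plateau.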